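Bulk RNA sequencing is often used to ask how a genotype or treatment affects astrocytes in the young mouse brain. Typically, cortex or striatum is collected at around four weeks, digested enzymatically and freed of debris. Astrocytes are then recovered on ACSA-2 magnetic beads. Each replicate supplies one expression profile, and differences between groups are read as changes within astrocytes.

That reading depends on what the beads capture. ACSA-2 recognizes ATP1B2, which some oligodendrocyte-lineage cells probably also display. The product can therefore be only three-fifths astrocytes and about one-third O4-positive cells. Debris removal spares these intact cells, and repeating the selection tends to recapture anything carrying beads.

The remedy is to place a negative selection before the positive one. The Fc-blocked suspension is incubated cold with anti-O4 beads for 15 minutes, washed, and applied to a magnetized column. The effluent, including the column washes, is retained. This fraction alone receives ACSA-2 beads and is purified on two further columns. Order matters because a magnet cannot distinguish one bead from another.

Purity should then approach 85%, with O4-positive cells near 6%. Such values are provisional, and each age and region warrants a pilot comparing depleted and undepleted portions by flow cytometry. Residual contamination should be measured in every experimental group, as myelin transcripts can still appear among the leading hits. Depletion is omitted when O4-positive cells are already scarce or double-positive cells are themselves of interest.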